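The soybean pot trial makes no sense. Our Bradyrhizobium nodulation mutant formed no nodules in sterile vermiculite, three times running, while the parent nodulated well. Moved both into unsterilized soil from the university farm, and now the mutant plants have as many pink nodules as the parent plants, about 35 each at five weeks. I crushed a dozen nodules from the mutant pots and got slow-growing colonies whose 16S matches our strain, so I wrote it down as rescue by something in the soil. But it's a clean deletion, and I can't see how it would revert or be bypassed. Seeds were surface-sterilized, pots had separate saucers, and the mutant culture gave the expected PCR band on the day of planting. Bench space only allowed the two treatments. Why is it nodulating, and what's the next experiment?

The nodules were most likely made by native Bradyrhizobium in the farm soil. These persist for years after a soybean crop, and 16S is too conserved to distinguish them from your strain. Without an uninoculated control, you can't tell whether either inoculum contributed, so I would withdraw the rescue note for now.

First, run your deletion PCR on the twelve nodule isolates, with parent and mutant controls. A wild-type band or no product points to another strain. BOX-PCR or sequencing recA and glnII should then separate natives from the less likely possibility of parent contamination. If you do find the deletion, check for mixed occupancy, since a nodulating strain can let a mutant in with it. Retest purified isolates in sterile vermiculite before claiming rescue.

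Next, grow uninoculated, mutant and parent plants in both untreated and sterilized farm soil, with four or five pots each, and score at five weeks. If space is tight, prioritize uninoculated and mutant plants in untreated soil, using small pots. Similar nodulation in both, with no mutant in the nodules, would confirm the explanation.

For future soil work, tag your strains with gusA or a fluorescent marker and score nodule occupancy, or use soil that you have shown does not nodulate soybean.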